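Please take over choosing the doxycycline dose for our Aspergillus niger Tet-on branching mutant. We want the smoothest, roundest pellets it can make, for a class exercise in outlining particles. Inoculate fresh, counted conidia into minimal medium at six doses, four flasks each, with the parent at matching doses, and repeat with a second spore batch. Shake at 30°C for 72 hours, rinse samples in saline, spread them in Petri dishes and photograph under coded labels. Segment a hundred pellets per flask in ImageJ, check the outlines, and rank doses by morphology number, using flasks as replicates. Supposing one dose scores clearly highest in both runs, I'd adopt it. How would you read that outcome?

Doxycycline does more than switch on the Tet-on construct. It binds metal ions, which could alter growth in minimal medium, and it can degrade over 72 hours, especially in light. The parent at matching doses would reveal any substantial effect on shape unrelated to the construct. Neither possibility undermines the choice, because the aim is a starting dose that reliably produces good pellets, whatever the mechanism.

Handling could also change the outlines. Rinsing may remove loose mycelium or flatten peripheral hyphae, and pellets can sag when spread in shallow liquid. However, brief exposure to ordinary saline is unlikely to distort a compact mass of walled hyphae much. Every dose receives the same treatment, and rinsed pellets in dishes are presumably what the class will outline. Shadows, reflections and touching pellets could mislead ImageJ, but checking the outlines addresses those errors.

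The score itself deserves a closer look. Morphology number combines projected area, solidity, maximum diameter and elongation, approaching one for a smooth circle. It says little about branching frequency or internal structure, so it could mislead if either were the goal. Here, its penalties for ragged edges and elongated shapes closely match the qualities wanted. It does not reward size, but pellets too small to outline would be obvious in the photographs. Conidial aggregation can also shift pellet form between cultures, a risk covered by fresh, counted inocula and the second spore batch.

A dose that scores clearly highest in both runs can be read, with good confidence, as giving the smoothest, roundest pellets among the six tested under these conditions. The risk that an artefact makes it the wrong choice for the class appears low. Go ahead as planned and adopt that dose.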